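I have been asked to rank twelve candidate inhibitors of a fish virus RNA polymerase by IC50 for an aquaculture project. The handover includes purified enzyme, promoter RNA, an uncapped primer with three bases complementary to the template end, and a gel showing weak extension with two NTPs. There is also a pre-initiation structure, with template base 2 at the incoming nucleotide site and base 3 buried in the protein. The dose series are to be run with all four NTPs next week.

Every IC50 will be scaled to my uninhibited reaction, and I have no evidence yet that this reaction works with four NTPs. The structure worries me. Base 2 is at +1 and base 3 is buried, so this primer reaches one base too far. It might scrape by in the partial mix and then fail when I supply the NTP that pairs with base 2, probably because that NTP wins the site. Adding more matches to boost the signal would not fix the seating.

I will order the same primer ending opposite base 2. Both versions get three conditions: a mix that permits extension but lacks the NTP matching +1, that mix plus the missing NTP, and all four. I need my own comparison, since the evidence for this effect is narrow and qualitative.

A blank no-primer lane will settle nothing, because an NTP can bind without starting a chain. A dinucleotide matching the first two template bases, read with labelled NTP, will be my activity control.

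Once a primer gives the expected product in the full mix, I can find the linear time range and start dosing compounds.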